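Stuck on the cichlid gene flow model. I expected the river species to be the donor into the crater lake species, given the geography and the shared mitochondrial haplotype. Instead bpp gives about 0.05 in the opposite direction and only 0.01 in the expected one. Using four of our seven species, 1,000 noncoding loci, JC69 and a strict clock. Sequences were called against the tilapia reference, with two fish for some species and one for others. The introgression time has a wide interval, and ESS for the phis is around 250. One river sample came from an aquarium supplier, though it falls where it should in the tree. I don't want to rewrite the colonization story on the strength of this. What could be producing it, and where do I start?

My best bet is that the model is misassigning gene flow from a lineage you left out. First, though, check the phi labels against your extended Newick, since it is easy to read the wrong parental branch.

1. An omitted relative of the lake species may have contributed to the river species. Screen all seven with f-branch in Dsuite, then add the implicated species to bpp, or a ghost lineage if none fits. Also fit all seven, with and without any major gene flow elsewhere. Where species have only one sequence, support for a few percent can come and go with these choices, so treat conflicting verdicts as unresolved.
2. The aquarium fish may have hybrid ancestry, which at 5% needn't move it in the tree. Rerun without it and look for long, lake-like tracts. If it is your only river fish, you need a wild replacement.
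3. Direction may be weakly identified, especially with one sequence per species. Keep heterozygotes, use the phase option, and aim for two or more fish from each focal species.
4. Mapping to tilapia may have collapsed paralogues. Remove loci with excess depth or heterozygosity.

Start with the aquarium rerun and f-branch, as both are cheap. Compare each one-way model too, using independent chains and aiming for an ESS near 1,000. JC69 and a strict clock are fine at these divergences.

If the result persists, simulate your expected history and see whether bpp reverses it, though this can't expose gene flow that the simulation omits. Even real backflow wouldn't overturn colonization from the river, and mitochondrial capture can occur with very little nuclear introgression.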